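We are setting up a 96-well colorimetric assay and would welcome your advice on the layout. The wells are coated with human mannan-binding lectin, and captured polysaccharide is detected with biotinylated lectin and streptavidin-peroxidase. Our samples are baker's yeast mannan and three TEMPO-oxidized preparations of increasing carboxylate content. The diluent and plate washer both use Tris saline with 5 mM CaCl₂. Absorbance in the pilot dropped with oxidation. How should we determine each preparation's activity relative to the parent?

Make calcium a variable in your layout. A shared 5 mM buffer looks fair, but it can put carboxylated mannan at an extra disadvantage with this lectin. Raising calcium to 30 mM or beyond can recover some of that binding without helping native mannan. A huge excess of calcium over carboxylate is no protection, because the effect does not require bulk depletion. The supporting evidence is limited and comes from beads, so establish its size on your plates.

1. Assign separate plates to 5, 30 and 100 mM CaCl₂, each in 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4. Use the assigned buffer for samples, detection reagents and washes. Change the washer bottle too, since a 5 mM wash could undo the gain.
2. Put twofold dilutions of the parent and derivatives on each plate, beginning at 100 ng/mL. The parent can saturate at a few ng/mL, so continue far lower. Keep development times equal.
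3. Reserve wells for blanks and for EDTA above that plate's calcium concentration, which should eliminate binding.
4. Choose a blank-subtracted absorbance on the rising part of the curves. Divide the derivative concentration that reaches it by the parent concentration that does. This is R, and relative activity is 1/R.
5. Plot R against calcium. A decline with a stationary parent curve reveals a buffer-dependent deficit. Take your main values at the lowest level where R has flattened, extending the series if required, and present all levels.
6. Add a plate with 5 mM calcium and 75 mM extra NaCl. If it recovers as much as the 30 mM plate, general charge screening is the likely explanation.

Expect a residual gap, and see how it varies across your three preparations. Attribute it to fragmentation only after checking molar masses by size-exclusion chromatography with light scattering. These activities reflect capture and detection together, so they are not affinities per residue. For relevance to blood, also run near 1.2 mM free calcium.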